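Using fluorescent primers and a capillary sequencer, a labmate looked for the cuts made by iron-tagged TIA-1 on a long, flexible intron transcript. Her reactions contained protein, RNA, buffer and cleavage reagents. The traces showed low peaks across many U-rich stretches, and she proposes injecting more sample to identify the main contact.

TIA-1 was the only protein present, leaving every weak U-rich site available. A larger injection will magnify those stray cuts too. She should instead try cleavage in 9% nuclear extract with ATP and creatine phosphate, using around 1 µM conjugate for 0.1 µM RNA. Competing proteins probably block incidental binding enough to compensate for lost radicals. Since improvement is not assured, she should compare both conditions, dividing normalized peak areas by matched mock-conjugated cysteine-free controls, and choose the one whose ratios are consistently higher.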